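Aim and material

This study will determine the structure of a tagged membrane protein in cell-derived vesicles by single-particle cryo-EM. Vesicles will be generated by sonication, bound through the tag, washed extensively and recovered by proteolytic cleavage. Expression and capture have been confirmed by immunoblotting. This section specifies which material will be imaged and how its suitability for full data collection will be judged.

Micrographs of affinity-purified vesicles can have poor contrast despite thorough washing, probably because small contaminants contribute background. Centrifugal concentration does not reliably remove them. We will therefore perform size-exclusion chromatography on Superose 6, pool the void peak, concentrate it and vitrify it at once. The purpose is to leave smaller material behind, so the vesicles need not be resolved from one another.

Because the benefit is not widely established, we will assess contrast, distribution and class averages against pre-column eluate, matching vesicle concentration and ice thickness. The column will be omitted only if that eluate performs as well.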